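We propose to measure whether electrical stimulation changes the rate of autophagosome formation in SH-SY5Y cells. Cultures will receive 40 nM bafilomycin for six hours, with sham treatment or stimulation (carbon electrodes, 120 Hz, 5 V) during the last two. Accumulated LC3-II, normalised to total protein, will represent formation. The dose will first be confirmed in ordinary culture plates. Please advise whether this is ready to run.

Reviewers often object that a housekeeping protein might respond to treatment, but normalising to total protein takes care of that. My concern is that you infer production from what piles up behind a blocked exit. This works only if the exit is equally closed in every condition, and confirming closure in untreated samples says nothing about treated ones.

Here bafilomycin closes the exit and stimulation is the treatment. At these settings, stimulation can remove roughly four-fifths of the LC3-II seen with the drug alone. You would report a steep fall in autophagosome formation. That is one possible explanation, but so are resumed degradation, inactivated drug and damaged cells, and nobody knows which applies.

The plan is not ready, since the ordinary plates could pass while the block remains unverified where you need it. Move the validation into the stimulation dishes, with vehicle and bafilomycin each under sham and stimulation. Maintain the drug and collect all four arms as the current stops. Compare the drug-induced LC3-II increase under stimulation with that under sham.

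If it is much smaller, check viability, measure lysosomal acidity with a pH-sensitive probe, and test whether drug-containing medium stimulated without cells still works on fresh cultures. These checks should help to separate the explanations. Until the block is shown to hold, do not read LC3-II as a formation rate, or describe any protein lost from these dishes as bypassing autophagy.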